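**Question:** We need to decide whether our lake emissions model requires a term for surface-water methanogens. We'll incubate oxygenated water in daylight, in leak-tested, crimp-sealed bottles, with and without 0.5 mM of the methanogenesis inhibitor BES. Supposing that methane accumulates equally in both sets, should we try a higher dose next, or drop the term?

**Best answer:** Most people would suspect escaping gas, but your bottles are leak-tested.

I'd look at your reliance on one inhibitor to define a contribution. When a treatment reaches another process feeding the same measurement, the two effects become inseparable. Cell biologists meet this with uptake inhibitors, which can also reduce DNA particles' attachment to cells, for unknown reasons, so entry seems more strongly blocked than it is.

Your second process would be methane production by other microbes, and the error runs the opposite way. Their gain could cover the methanogens' loss, and you would delete a real source.

BES can raise production in lit, oxygenated lake water, sometimes many-fold where no methanogen activity is detectable. Equal rates therefore put no ceiling on methanogenesis, even if inhibition is complete, and a higher dose won't resolve that.

Next, measure mcrA genes and transcripts, which mark methanogens, in untreated bottles at the start and finish. Repeat across dates. Treat the term as minor only if a sufficiently sensitive assay keeps finding neither.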